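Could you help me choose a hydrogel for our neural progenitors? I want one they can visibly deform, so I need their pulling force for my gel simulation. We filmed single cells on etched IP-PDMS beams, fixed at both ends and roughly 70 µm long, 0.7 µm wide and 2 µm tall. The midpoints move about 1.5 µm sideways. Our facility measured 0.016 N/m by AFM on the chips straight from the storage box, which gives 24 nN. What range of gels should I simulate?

"Straight from the storage box" means that the stiffness was measured in air. Immersion alone can soften such beams about sixfold, so you could end up choosing a gel that is far too stiff. Start your simulations at a provisional 4 nN, and recalibrate before ordering, since that factor comes from a single design and process.

Mount a spare chip at 90° in liquid, so that the AFM pushes across the beam's width. Use a calibrated tipless cantilever with stiffness k_c near 0.003 N/m. Record slow curves on rigid substrate and at midspan, and divide the first slope by the second to get S. With cantilever tilt θ, k = k_c/[(S − 1)cos²θ]. Confirm linearity to 1.5 µm, then repeat in warm medium, where you should see little further change over two days.

Do not substitute or rescale this value using your simulation software. Wet beams can be three to eight times stiffer than models without prestress predict. Multiply the measured k by your live deflections, and shortlist gels that move detectably under that load.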